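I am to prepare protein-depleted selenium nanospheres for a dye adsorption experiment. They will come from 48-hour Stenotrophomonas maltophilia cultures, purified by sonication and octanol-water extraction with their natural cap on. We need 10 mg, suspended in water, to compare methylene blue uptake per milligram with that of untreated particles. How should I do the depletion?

This job alters a surface layer while relying on the exposed area staying the same. But that layer is also what stops the particles sticking together. Its protective effect may rest on a minor component, so a wash can take almost nothing away and still ruin the suspension.

Here clumping could hide surface from the dye. I would see lower uptake and conclude that protein does the binding.

My instinct would be 2% Triton X-100 at 27°C, but that could fail twice over. It removes less of the lipid-rich cap than boiling 10% SDS, usually leaving most protein, and it can aggregate the particles more. Perhaps it upsets a tightly bound inner layer, though that is unproven.

SDS is the better candidate for removing protein, but I can't count on it for size. Diameter sometimes shows no significant change and sometimes rises with cap loss, even within one strain, and the conflict is unexplained. With findings so mixed between labs, I need my own.

I'll compare untreated particles with 10% SDS boiled for 0, 10 and 30 minutes, using three batches and two water washes throughout. For composition, I'll assay pelleted particles for protein, lipid and carbohydrate per dry milligram. For aggregation, I'll record diameter and polydispersity and inspect several fields by electron microscopy. I'll use whichever treatment removes enough protein without clustering, if any does.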